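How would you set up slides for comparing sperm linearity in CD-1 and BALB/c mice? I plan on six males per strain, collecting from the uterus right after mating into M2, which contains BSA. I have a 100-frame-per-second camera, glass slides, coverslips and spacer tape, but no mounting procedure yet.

Best answer: Check which cells the usual recipes were written for. An antistick ingredient is only known to work on the surfaces it was tried with, and a cell that thrashes on the spot gives a long path with almost no displacement.

Most mouse recipes assume epididymal sperm. Yours are ejaculated, so tethering will depress linearity, and the stickier strain could wrongly appear to swim less straight.

BSA doesn't stop most fresh ejaculated mouse sperm from sticking head first to glass, and waiting two hours still leaves many attached. Change the surface instead. Dip warm slides and coverslips in molten 0.5–1% agarose, drain, dry, assemble about 100 µm apart and rehydrate. This is only a starting point, so compare it with bare glass using a fresh uterine sample. Aim for 10% attachment or less with normal beating, then analyse free tracks and report attachment for each male.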